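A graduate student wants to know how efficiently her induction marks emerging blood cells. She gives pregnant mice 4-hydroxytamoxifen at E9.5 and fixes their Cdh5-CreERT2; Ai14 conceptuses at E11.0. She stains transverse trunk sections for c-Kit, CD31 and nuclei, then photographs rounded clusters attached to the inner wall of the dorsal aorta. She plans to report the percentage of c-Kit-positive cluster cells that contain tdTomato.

**Question 1. When can a cell positive for both c-Kit and tdTomato turn out to be trophoblast?**

This happens in the placental labyrinth. Sinusoidal giant cells express c-Kit strongly and can be labeled by this driver, as can syncytiotrophoblast layer I. Identifying a progenitor there also requires nuclear RUNX and a location within a fetal vessel.

**Question 2. Does that concern change her plan?**

No. Her clusters lie inside the embryo's aorta, where there is no trophoblast or maternal blood space. Rounded cells that express c-Kit and CD31 and attach to the aortic lining can be scored as hematopoietic cluster cells. Staining for the syncytial markers MCT1 and MCT4 would add nothing.

**Question 3. How should she calculate the percentage?**

She should identify cluster cells with the red channel hidden, counting each nucleus once, and then reveal tdTomato. The percentage is 100 times the number of red c-Kit-positive cluster cells divided by all c-Kit-positive cluster cells. She should calculate it for each embryo and sample several litters, because induction varies between dams.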